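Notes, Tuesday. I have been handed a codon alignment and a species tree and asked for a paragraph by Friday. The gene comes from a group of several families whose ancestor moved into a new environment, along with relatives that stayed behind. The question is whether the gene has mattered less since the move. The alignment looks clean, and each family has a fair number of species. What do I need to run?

I should run RELAX on each family as well as on the entire group, always against the relatives that stayed behind, with the remaining families unlabelled. The combined run allows only one K, so a family under intensified selection could pull it significantly above 1 while another is really below 1, meaning relaxed. Living in the same place doesn't prevent that, and a tiny p-value wouldn't reveal it. I'll correct for multiple tests and compare directions. If they match, I can quote the overall K. Otherwise, Friday's paragraph goes family by family.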